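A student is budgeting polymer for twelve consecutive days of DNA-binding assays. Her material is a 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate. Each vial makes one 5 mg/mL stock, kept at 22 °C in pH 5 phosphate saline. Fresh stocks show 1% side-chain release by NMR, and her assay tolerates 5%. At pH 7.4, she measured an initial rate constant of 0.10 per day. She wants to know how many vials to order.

Question 1. Her rate was measured at pH 7.4, but this amine-rich polymer is stored at pH 5. Can she rescale it by hydroxide concentration?

She cannot. Dividing by 250 predicts about a hundred days of use and an order of one vial. The initial rate really falls only six- or sevenfold, to roughly 0.016 per day.

Question 2. How many vials should she budget for?

Her remaining allowance is B = −ln(0.95) + ln(0.99) = 0.041. Dividing by 0.016 gives about 2.6 days. Making fresh stock every second day requires six vials. The rate is a starting estimate that she should check in her buffer.

Question 3. What could justify ordering fewer?

Hydrolysis slows after about a day. She should measure the released fraction x at pH 5 immediately, repeatedly on day one and daily for at least a week. Fitting −ln(1 − x) gives slopes k1 and k2 and a breakpoint t1. With upper confidence bounds on the rates, a stock lasts t1 + (B − k1·t1)/k2, or B/k1 if B ≤ k1·t1. A separately aged batch must confirm this.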